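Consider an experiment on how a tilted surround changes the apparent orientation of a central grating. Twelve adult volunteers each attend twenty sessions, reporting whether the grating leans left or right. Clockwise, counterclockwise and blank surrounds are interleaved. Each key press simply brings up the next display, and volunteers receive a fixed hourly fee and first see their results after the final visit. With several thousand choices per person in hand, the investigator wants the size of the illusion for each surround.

An ordinary psychometric analysis is appropriate. For each volunteer and surround, fit

Pr(right) = λ + (1 − 2λ)Φ((x − μ)/S),

where x is grating orientation, Φ the cumulative normal, λ the lapse rate, S sensory noise and μ the orientation at which both answers are equally likely. Subtract the blank surround's μ from that of each tilted surround, which removes any response preference common to all conditions. Report the mean differences with confidence intervals across volunteers.

Experiments this long need more care when individual choices earn rewards or feedback. An animal paid for physically correct answers gains by offsetting its illusion, even if ambiguous trials are paid at random, so the measured effect shrinks. In that setting, the reward boundary should follow a running estimate of each context's perceptual shift.

These volunteers, however, earn the same fee whatever they answer and learn nothing about their accuracy during testing. Nothing signals that compensation would help. There is no reward boundary to adjust, and the investigator can proceed with the standard fits.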